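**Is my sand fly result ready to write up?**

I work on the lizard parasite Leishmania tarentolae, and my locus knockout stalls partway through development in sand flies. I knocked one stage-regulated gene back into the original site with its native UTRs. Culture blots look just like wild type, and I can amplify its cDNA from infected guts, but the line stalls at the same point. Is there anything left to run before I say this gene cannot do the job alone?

Most people would try qPCR next, but even abundant transcript cannot establish protein expression. An add-back can pass your checks and lack detectable protein in flies, though the evidence covers only one locus.

Immunostain gut-derived parasites alongside wild type and an intact whole-locus add-back, using gut-derived knockouts for background. Compare cells of the same morphological stage. If your protein matches the rescuing whole-locus line, you can claim insufficiency. If it is absent, report failed rescue with sufficiency unresolved. When cells never reach the expressing stage, missing protein could either cause the stall or result from it.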